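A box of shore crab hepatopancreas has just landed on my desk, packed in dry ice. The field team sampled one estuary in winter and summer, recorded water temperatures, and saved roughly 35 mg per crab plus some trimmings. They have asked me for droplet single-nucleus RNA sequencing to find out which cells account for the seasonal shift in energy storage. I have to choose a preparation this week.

My habit is Tween-20 lysis, but frozen shrimp hepatopancreas sheds its nuclei simply by thawing in buffer, and detergent can then wreck them. Crab may be equally fragile. That is an extrapolation, so my pilot on the trimmings must include a detergent-free condition.

For that, I will thaw tissue in cold salt-Tris buffer, snip for a minute, pipette for a minute, and immediately strain through 40 µm followed by 20 µm. If staining shows plenty of smooth, free nuclei, Tween stays out. I will treat the tissue harder only if I see trapped nuclei.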